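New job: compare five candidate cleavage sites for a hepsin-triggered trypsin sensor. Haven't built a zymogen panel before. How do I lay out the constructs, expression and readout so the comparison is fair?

I'd use one trypsinogen backbone, vary only the cleavage site, and rank by activation rate relative to background.

1. Keep the entire native propeptide, including DDDDK, and insert each site after it. Replacing it can lower yield and activatable enzyme, making a good site look poor. Vary the same window, usually P4 to P1, keeping arginine at P1 directly before the intact mature N-terminus. Use identical signal peptides, spacers and C-terminal His tags. Include the wild type and a P1 alanine control to reveal activation from cuts elsewhere.

2. Express everything side by side, for example in 30 mL HEK293 suspension cultures without serum, with three independent transfections.

3. Buffer exchange, purify on nickel, and store cold in mild acid to limit autoactivation. Record yield and any preexisting activity.

4. Start with 100 nM zymogen and 1 to 5 nM hepsin at pH 8 and 37 °C, with 1 mM calcium. Sample over an hour, diluting into a trypsin AMC substrate and reading initial slopes.

5. Include each zymogen alone, substrate alone and hepsin alone, since hepsin also cleaves trypsin substrates.

6. Normalise to each construct's fully activated signal, confirming complete cleavage on a gel, so poor folding isn't mistaken for slow cleavage.

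The main trap is that trypsin also cuts after arginine, so a site can win through self-amplification. Seed each zymogen with a little trypsin to measure this. If feedback dominates, compare hepsin cleavage of catalytic serine to alanine versions by gel. Finally, challenge the best two with matriptase and thrombin for selectivity. Any enterokinase in your samples could also trigger the sensor through the retained propeptide.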